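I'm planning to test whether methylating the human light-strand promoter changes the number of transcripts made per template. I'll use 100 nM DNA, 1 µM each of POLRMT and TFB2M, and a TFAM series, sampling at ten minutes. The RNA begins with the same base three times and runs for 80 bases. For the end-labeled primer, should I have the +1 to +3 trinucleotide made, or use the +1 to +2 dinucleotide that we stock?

You want an absolute count, and you will get it by counting only those chains that grow from a very short primer within a run of one base. In any such assay, the number reflects the primer's performance as well as the promoter's. Complementarity is a weak guide to that performance, because several alignments are possible and the enzyme need not favour the one you intend.

The dinucleotide may seem safer for having less of the repeat, but on this promoter it is the one that slips. It can also pick up the +4 nucleotide a step early, probably by misaligning, and the resulting trimer goes almost nowhere. Your transcripts per template should therefore come out low, by an amount that isn't established, so you couldn't correct them afterwards.

Have the +1 to +3 RNA trinucleotide made, and put the label on its 5′ phosphate. That homopolymer extends efficiently and specifically. Resist moving it along to +2 to +4 for an anchor, since that is the very same dead-end trimer, and it primes poorly even when supplied directly. Nobody has established why. Confirm the 80-base run-off on a denaturing gel, and titrate primer until yield plateaus, keeping it in excess over product. Keep the unused primer on the gel, multiply total primer concentration by the run-off's share of lane counts, and divide by your 100 nM template.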